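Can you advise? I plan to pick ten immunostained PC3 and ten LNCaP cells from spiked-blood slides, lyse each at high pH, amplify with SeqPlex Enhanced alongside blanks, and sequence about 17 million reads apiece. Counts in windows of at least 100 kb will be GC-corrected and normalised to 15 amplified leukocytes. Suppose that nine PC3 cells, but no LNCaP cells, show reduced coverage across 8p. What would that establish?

The main question is whether the leukocytes cancel the amplification bias in your tumour cells. Fixation, staining and chromatin accessibility can differ between cell types, and GC correction won't remove every difference. To explain your result, though, that bias would have to depress a whole arm, roughly 45 Mb and hundreds of windows, in nine PC3 cells while sparing LNCaP cells handled identically. Alkaline lysis reduces chromatin effects, and random dropout is patchy and varies between cells. A fault in the shared leukocyte reference would appear in both lines. With clean blanks and ample reads, a technical explanation is unlikely.

Ploidy does not cancel in the same way. Normalising read counts measures each region against that cell's own genome-wide average, and both lines are aneuploid. Two copies in a near-tetraploid cell, for example, give the same ratio as one in a diploid cell. This limits the copy number you can assign, but it cannot create an arm-specific dip.

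You would therefore have good evidence of recurrent relative 8p loss in your PC3 cells, consistent with that line's known genome, and that your workflow can detect an arm-scale change in single immunostained cells recovered from blood. LNCaP would show no comparable loss at this resolution. Inspect the tenth PC3 cell's genome-wide profile before calling it a subclone, since poor amplification or a mispicked leukocyte could explain it. Absolute copy number, loss of heterozygosity and sensitivity for small changes would need further evidence.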